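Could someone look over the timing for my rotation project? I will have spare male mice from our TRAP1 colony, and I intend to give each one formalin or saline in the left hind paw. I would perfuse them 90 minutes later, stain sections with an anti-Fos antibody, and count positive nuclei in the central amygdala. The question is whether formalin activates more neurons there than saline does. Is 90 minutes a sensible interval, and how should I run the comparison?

Yes, keep 90 minutes. That is within the usual peak for Fos protein, and peak timing is right for direct staining with a saline control.

Timing does cause trouble when this line is used for permanent tagging. If male TRAP1 mice get 4-hydroxytamoxifen two hours after a hind paw injection, saline alone raises central amygdala labeling, so cells that respond to any injection risk being tagged for good. People doing that wait five hours, when saline is near baseline and formalin labeling is still high.

Your readout, though, is an antibody against the Fos present at perfusion. You are not creating a tagged population, and your saline mice measure what the injection contributes at that same moment. The colony the mice come from does not change this.

Here is how to run it:

1. Habituate all the mice to the injection posture, for instance daily for five days, so that handling is familiar.
2. Randomly assign formalin or saline, spreading littermates across the groups.
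3. Inject equal volumes into the left hind paw under your approved protocol. Alternate treatments and stagger the starts to leave time for each perfusion.
4. Return each mouse to a quiet cage, and perfuse it 90 minutes after its own injection.
5. Fix and section the brains identically, choosing matched levels through the central amygdala.
6. Stain both groups together, and include a section without primary antibody to check nonspecific signal.
7. Image with fixed settings and count Fos-positive nuclei blind to treatment, recording each hemisphere separately.
8. Average the sections to get one density per mouse for each side, since the animal is your replicate.
9. Report the formalin mean minus the saline mean with a confidence interval, and read an excess over saline as activation beyond that of the injection itself.

Go ahead and book the perfusions at 90 minutes.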